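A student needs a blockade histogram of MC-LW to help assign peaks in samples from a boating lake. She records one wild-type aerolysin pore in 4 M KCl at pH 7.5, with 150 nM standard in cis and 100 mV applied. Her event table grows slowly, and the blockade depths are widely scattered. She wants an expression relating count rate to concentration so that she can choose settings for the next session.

The combination of 150 nM MC-LW and only 100 mV stands out, because aerolysin captures this hydrophobic congener efficiently and retains it especially long at low voltage.

Each event requires a wait followed by a residence. With concentration c and capture constant k, the mean wait is 1/(kc). If the mean residence is τ, completed events arrive at the rate

R = 1/[1/(kc) + τ].

When kcτ is small, R is approximately kc, and adding analyte helps. When kcτ is large, R approaches 1/τ, and only faster release helps.

This assumes that concentration leaves individual events unchanged. Excess microcystin breaks that assumption by producing two-level blockades that often persist. The effective τ grows, so R can fall as c rises. Averaging across two levels also smears the measured depths.

She should therefore reduce both c and τ, using at most 25 nM MC-LW and about 160 mV. A companion MC-LR standard can run at 50 nM at that voltage. These are empirical working values with limited support, so she should confirm that raw events have one level and regain baseline, dilute again if they do not, and then record until she has over 500.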